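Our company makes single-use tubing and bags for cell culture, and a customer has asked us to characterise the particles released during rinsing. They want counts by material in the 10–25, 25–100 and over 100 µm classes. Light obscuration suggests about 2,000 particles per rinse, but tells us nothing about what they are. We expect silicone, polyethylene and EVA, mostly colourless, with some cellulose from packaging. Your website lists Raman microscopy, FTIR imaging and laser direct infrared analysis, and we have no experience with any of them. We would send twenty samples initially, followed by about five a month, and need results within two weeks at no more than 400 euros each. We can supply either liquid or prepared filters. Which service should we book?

Book Raman microscopy, specifying automated particle-by-particle analysis. Most of your particles will probably be in the 10–25 µm class, where Raman is the most dependable of the three. Colourless silicone and polyolefins generally give good spectra, and about 2,000 particles is manageable in an automated run.

Ask for counts and sizes to come from the optical image, since fast Raman maps can miss or undersize particles where the signal is weak, especially at their edges. This doesn't hold in every lab, so if you're offered mapping, have it checked against the image on a trial sample.

Laser direct infrared is the best alternative if speed or price rules out Raman, but identification becomes less reliable towards 10 µm, so ask for a comparison on a split sample. FTIR imaging handles cellulose and EVA well and would be a good choice if the customer mainly cared about particles above 25 µm.

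Get the 400 euro limit and two-week turnaround confirmed in the quote, particularly for the first twenty samples. If measuring everything costs too much, ask for all particles above 25 µm plus a random 300–500 smaller ones, with scaled counts and uncertainties. The report should also list unidentified particles.

Send liquid, so that the laboratory can choose a suitable filter and control the loading. Use particle-free water and well-rinsed glass bottles with PTFE-lined caps, avoiding polyethylene and silicone closures. Send the whole rinse, record its volume and the product's surface area, and include a blank taken through the same procedure without the product in each batch. Add offcuts of the tubing, bag film and packaging as references, because EVA with little vinyl acetate is easily mistaken for polyethylene. Mention any silicone oil too, since droplets count in light obscuration but may pass through a filter.

Start with two or three samples and a blank before committing the rest. Agree the size definition with your customer at that stage, as light obscuration reports an equivalent diameter and microscopy often reports the longest dimension. Expect the totals to differ, especially as light obscuration tends to undersize transparent particles. If the results will support a GMP filing or product release, say so before booking, as the method may need formal validation.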